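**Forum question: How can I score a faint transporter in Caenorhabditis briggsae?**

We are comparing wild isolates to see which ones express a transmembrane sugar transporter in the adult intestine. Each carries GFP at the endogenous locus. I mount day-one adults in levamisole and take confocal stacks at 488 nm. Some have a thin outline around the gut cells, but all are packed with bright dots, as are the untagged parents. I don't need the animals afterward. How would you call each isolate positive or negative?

**Best answer:** Try briefly fixing them in 95°C water. The dots are autofluorescent gut granules, and raising the laser power brightens them along with your tag. In adult C. elegans, heat alone nearly abolishes their glow at 488 and 561 nm. Surprisingly, GFP can survive, and membrane-anchored fusions like yours usually retain their brightness and position.

The evidence is limited even in C. elegans, and the mechanism is unknown, so test it in your species first. These handling details are starting points.

1. Split tagged and untagged adults into live and heated groups.
2. Rinse those to be heated in S medium and leave them in minimal liquid in a 1.7 ml polypropylene tube. Leave out levamisole, which can elongate nuclei during fixation.
3. Add about 1 ml of water preheated to 95°C. Try times from a few seconds to a minute, and adopt the shortest that clears the dots.
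4. Cool promptly, let the worms settle, and return them to S medium.
5. Mount on a grooved 10% agar pad cut smaller than the coverslip, and seal with beeswax.
6. Image that day alongside the live group in 3 mM levamisole, using identical acquisition and display settings.
7. From mean gut intensities in untagged animals, calculate (fixed − background)/(live − background). You want a value far below one.
8. In tagged animals, compare granule-free regions between live and fixed worms. Check pattern as well as brightness, since a bright reporter can still be displaced.

If both checks pass, score each isolate against its fixed, untagged parent.

Don't extend this to soluble, peripheral membrane, nuclear interior or mitochondrial markers, which fade or lose their organization. Heat also rounds the gut lumen, so compare its shape among isolates in living animals.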